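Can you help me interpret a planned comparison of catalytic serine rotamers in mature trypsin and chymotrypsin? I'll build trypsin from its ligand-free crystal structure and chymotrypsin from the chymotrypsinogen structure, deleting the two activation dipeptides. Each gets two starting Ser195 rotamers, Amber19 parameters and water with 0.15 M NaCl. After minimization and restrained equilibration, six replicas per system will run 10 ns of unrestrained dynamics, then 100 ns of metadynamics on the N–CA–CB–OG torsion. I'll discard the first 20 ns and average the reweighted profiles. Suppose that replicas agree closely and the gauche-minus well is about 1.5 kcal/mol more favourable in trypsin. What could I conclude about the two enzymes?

You could conclude that your two models differ, but not that mature trypsin and chymotrypsin do. The 1.5 kcal/mol could instead reflect a comparison between an active enzyme and a zymogen-like structure.

Deleting the dipeptides gives chymotrypsin's covalent structure but leaves chymotrypsinogen's conformation. On activation, the new Ile16 amino terminus inserts to form a salt bridge with Asp194, and the neighbouring loops rearrange to complete the specificity pocket and oxyanion hole. These changes directly reshape the surroundings of Ser195, so they could readily shift its rotamer energies by that much.

Would your equilibration accomplish this? It is very unlikely, since such rearrangements generally take microseconds or longer, and you have only about 110 ns per replica. Biasing the serine torsion does not drive them. Replicas can agree closely because they all remain in the same starting basin, whichever rotamer they begin with.

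Rebuild chymotrypsin from a mature, ligand-free crystal structure, check the Ile16–Asp194 salt bridge and oxyanion hole, and repeat the comparison with matched His57 protonation.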